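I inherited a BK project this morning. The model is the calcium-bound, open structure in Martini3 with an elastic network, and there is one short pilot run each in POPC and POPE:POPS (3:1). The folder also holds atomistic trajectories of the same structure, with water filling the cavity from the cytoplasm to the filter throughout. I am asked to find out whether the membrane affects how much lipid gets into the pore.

A quick bar chart from the pilots could pass off one lingering lipid as a membrane effect, with tiny error bars from correlated frames. I need replicas and a count of individual molecules.

Do I also need to control the water? That matters for pores such as calcium-free BK, which dewets atomistically but can stay wet in Martini3 with a network. There, hydration can decide how much lipid enters and whether composition matters at all, so I would add a water-excluded condition. My channel is calcium-bound and open, and its atomistic cavity stays full. Wet is the state I was asked about, so ordinary solvation is right.

First, I will build three independent systems per membrane, with identical network, salt, temperature and run settings. I will include pure POPE, because going from POPC to the mixture changes the main headgroup as well as the charge.

Second, I will equilibrate them and run each for 10 µs, giving 30 µs per composition. If entries are too rare for stable averages, I will extend the runs.

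Third, I will align on the pore and define a cylinder of radius 1 nm, running 2 nm toward the cytoplasm from the innermost filter residue. Inside it I will tally water, headgroup beads, tail beads and separate lipids.

Fourth, I will multiply the bead tallies by roughly four and set them beside the atomistic water and lipid heavy-atom counts, as a routine check on the model. I won't call a couple of headgroups surrounded by water a block.

Finally, I will take one mean per replica and report the differences between membranes with intervals based on those means. Any claim about charge will rest on POPE against POPE:POPS, and I will say that the conclusions apply to the open channel.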